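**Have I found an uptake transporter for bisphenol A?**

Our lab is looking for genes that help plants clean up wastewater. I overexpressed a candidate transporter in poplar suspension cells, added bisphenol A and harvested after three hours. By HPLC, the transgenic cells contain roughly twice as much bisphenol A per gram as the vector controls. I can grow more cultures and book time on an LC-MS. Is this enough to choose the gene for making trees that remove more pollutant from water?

**Best answer**

The bisphenol A in your extract is what remains after entry, exit and metabolism have all acted on it. Plant cells readily glycosylate this compound, so after three hours much of what they took up may be in sugar conjugates that you haven't counted.

That can reverse your conclusion. With a rapidly conjugated phenolic, cells overexpressing an exporter can hold more free compound but far less in total. You could end up choosing a gene that returns pollutant to the water. There is too little evidence to say how often this happens, but you can settle your own case as follows.

1. Use the LC-MS to compare exposed and unexposed control cells. Note any background, and search for products heavier by 162.053 Da for each hexose, including isomers. Follow up other new peaks as well.
2. Set up both lines at matching density, treating them identically with any inducer. At harvest, filter and freeze the biomass and the liquid straight away.
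3. Extract the biomass with acidified methanol. Measure bisphenol A and its conjugates in the extract and the liquid, calibrating the sugar conjugates with a glycoside standard. Alternatively, use your HPLC before and after β-glucosidase treatment, once you have shown that hydrolysis goes to completion.
4. Express the results as moles per flask. Let C be free plus conjugated compound in the biomass, and M the same sum in the liquid. **Base your decision on C/(C + M).**
5. Work out (C + M)/dose for each line. Losses to plasticware or unextractable residues can imitate transport if they differ between lines.
6. Compare the lines. Greater retention with less left in the liquid supports uptake. Reduced retention with more in the liquid supports export. Equal retention with a changed proportion of conjugates suggests a difference in processing or internal storage.

This won't tell you whether the protein moves bisphenol A itself or a conjugate, which would require something like a liposome assay. For now, report increased free intracellular bisphenol A and leave the direction open.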